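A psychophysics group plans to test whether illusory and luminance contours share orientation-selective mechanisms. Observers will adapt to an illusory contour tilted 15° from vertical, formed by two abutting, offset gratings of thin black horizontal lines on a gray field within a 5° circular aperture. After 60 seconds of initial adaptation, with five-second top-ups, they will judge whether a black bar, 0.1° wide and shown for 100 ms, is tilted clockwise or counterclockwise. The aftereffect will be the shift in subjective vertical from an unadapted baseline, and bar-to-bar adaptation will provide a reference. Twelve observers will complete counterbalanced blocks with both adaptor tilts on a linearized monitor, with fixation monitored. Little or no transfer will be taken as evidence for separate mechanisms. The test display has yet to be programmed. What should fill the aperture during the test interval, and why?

The adaptor contains more than a tilted contour. It also contains many real horizontal lines, and the contour exists only through their aligned ends. The obvious test display, a black bar on plain gray, would remove all that texture and replace a faint boundary with a strong, isolated one.

Consider which neurons would then decide the observer's answer. The illusory contour presumably adapts only some of the cells tuned near its orientation, whereas a black bar should drive both those cells and many that respond only to luminance. If the unadapted cells dominate the judgment, the aftereffect could be small even though a shared mechanism exists and has been adapted. The abrupt change of background could weaken transfer further, since aftereffects tend to be largest when adaptor and test look alike. The bar-to-bar reference would not expose either problem, because its adaptor engages the same cells as its test. This matters because the group intends to interpret a null result as evidence for separate mechanisms.

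Could keeping the lines introduce a bias of its own? Horizontal lines are symmetric about vertical, so they should favor neither response, and any constant bias is removed by the baseline and the two opposite adaptor tilts. They might help observers judge vertical and so shrink the aftereffect, but that would also appear in a reference measured on the same background. Keeping the offset would be a real mistake, however. The test would then contain an illusory contour, and a shift could reflect illusory-to-illusory adaptation with no transfer at all.

Unbroken lines avoid that ambiguity. They preserve the texture and mean luminance, and should make the bar less dominant, while leaving it as the only feature near vertical. We can be fairly confident that this is a fairer test, though we cannot predict how much more transfer it will reveal.

The aperture should therefore contain continuous horizontal lines, matching the inducers in width, spacing and contrast but with no offset, with the bar drawn over them. Use that same test display for the baseline and the bar-to-bar reference, so that the conditions differ only in what the observer adapted to.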